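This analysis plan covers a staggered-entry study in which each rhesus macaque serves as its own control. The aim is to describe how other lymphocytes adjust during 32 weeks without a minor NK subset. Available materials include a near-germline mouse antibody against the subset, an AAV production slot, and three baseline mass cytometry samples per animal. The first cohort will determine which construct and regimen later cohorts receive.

A hasty analysis would declare failure at the first positive anti-drug antibody (ADA) result and move later cohorts to grafted frameworks or immunosuppression. That judgment borrows from vectored HIV antibodies, whose heavy somatic mutation can make them misleading predictors. Mouse variable domains are compatible with many months of depletion. Grafting could weaken binding, and drugs started after baseline would confound every within-animal comparison.

The first cohort will therefore receive the original variable domains on rhesus constant regions, with a C-terminally tagged IgG1-LS heavy chain. The cassette will contain a CMV enhancer/chicken beta-actin promoter, a furin-P2A linker and three miR-142 target sites in the 3′ untranslated region. Native and codon-optimized chains will be compared, and the highest-expressing pair will be checked for binding.

Eligibility will require negative AAV9 serology and binding to all of an animal's target allotypes. Each animal will receive 3 × 10^12 genome copies/kg of AAV9, distributed over six intramuscular sites, with no immunosuppression.

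We will plot serum antibody, ADA and target counts together for each animal, aligned to dosing. Provisionally, we expect expression to peak in the second month, near a small, transient ADA rise. Blood depletion should be nearly complete, with about a tenfold reduction in lymph nodes and gut.

The cytometry panel will include a metal-labeled antibody against the tag. Tag-positive cells with masked receptors will count as survivors. Receptor-bearing CD8 T cells will be analyzed separately, because their loss may be direct depletion.

Grafting or immunosuppression will be considered when rising ADA, collapsing serum antibody and returning targets occur together. If depletion holds, later cohorts will receive the same vector.

Support for this design is limited, the reason it works is unresolved, and durability in uninfected animals needs confirmation. We will report the proportion with sustained depletion alongside an exact binomial confidence interval.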